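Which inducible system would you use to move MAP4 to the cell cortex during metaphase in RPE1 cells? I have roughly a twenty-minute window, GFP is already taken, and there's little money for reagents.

I'd use rapamycin with FKBP and FRB. It recruits within a few minutes, costs very little and leaves GFP free.

1. Make mCherry-FKBP-MAP4 and pair it with Lyn11-FRB, untagged or carrying BFP. Backbones are available from Addgene.
2. Keep MAP4 expression low, since excess bundles microtubules, and start with about three parts anchor DNA to one part MAP4. RPE1 cells lipofect poorly, so electroporate or use lentivirus.
3. Find cells in late prometaphase, take a short baseline and add prewarmed rapamycin to 100 nM as the plate forms. Image every 30 to 60 seconds.
4. Include DMSO and mCherry-FKBP without MAP4 plus rapamycin, which controls for mTOR inhibition.

Pilot the timing first, because microtubule binding may slow MAP4's arrival. Unperturbed RPE1 metaphase is usually shorter than twenty minutes, so use 10 µM MG132 if you need to hold cells there, treating controls alike. Endogenous MAP4 will stay on the spindle, so if removal is your aim, you'll need to tag the locus or deplete and replace it.

Choose iLID instead if you need reversibility or recruitment to one side, bearing in mind that imaging GFP will activate it. If mTOR inhibition matters, AP21967 with FRB T2098L works well but costs more.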